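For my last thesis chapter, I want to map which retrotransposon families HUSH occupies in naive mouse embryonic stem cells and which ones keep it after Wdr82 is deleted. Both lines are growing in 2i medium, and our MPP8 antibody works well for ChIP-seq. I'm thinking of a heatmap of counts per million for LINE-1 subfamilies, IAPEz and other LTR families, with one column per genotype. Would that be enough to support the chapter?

People commonly let MPP8 stand for HUSH, but it is a shared subunit, and your heatmap would mislead at IAPEz. When mouse stem cells lose WDR82, MPP8 counts per million increase at HUSH-bound IAPEz copies while TASOR, a defining subunit, decreases.

Tag endogenous TASOR, since its antibodies are troublesome, and profile it with MPP8 in both lines. Identify occupied elements from both proteins in wild-type cells, then judge retention by TASOR, family by family. MPP8 alone leaves LTRs and TRIM28-bound sites unanswered, so build the chapter's heatmap from TASOR.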